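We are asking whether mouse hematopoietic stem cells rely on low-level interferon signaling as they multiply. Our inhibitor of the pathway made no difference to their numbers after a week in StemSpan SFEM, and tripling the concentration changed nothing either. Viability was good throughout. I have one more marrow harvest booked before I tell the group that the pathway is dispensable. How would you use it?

Spend it on changing the medium. SFEM contains albumin and favors differentiation and inflammatory cytokine secretion, which may replace the signal you are blocking even at higher doses. Run vehicle and inhibitor from each mouse in both SFEM and low-inflammation, albumin-free polyvinyl alcohol (PVA) medium. Compare treated-to-vehicle ratios of absolute stem cell numbers on day 7. A drop confined to PVA means SFEM was hiding the effect. Cytokine compensation is not proven, so check target engagement in both media, and state the medium with your conclusion.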